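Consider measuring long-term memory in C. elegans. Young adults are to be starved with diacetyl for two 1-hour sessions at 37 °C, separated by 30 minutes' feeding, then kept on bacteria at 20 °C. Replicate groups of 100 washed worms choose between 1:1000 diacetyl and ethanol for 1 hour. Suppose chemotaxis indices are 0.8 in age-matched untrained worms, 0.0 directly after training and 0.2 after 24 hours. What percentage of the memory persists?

No percentage of memory can be obtained from these data. The arithmetic gives (0.8 − 0.2)/(0.8 − 0.0) = 75%, but that is only the fraction of the chemotaxis deficit that remains.

Could the training itself have harmed the worms? Brief starvation and washing are normally well tolerated, but 37 °C is a severe heat shock for an animal usually kept at 15–25 °C. Two hours of it, even with a break, is likely to leave many worms sluggish, sensory-impaired or dying a day later. Worms that cannot smell or crawl properly score near zero, so injury with slight recovery could produce both 0.0 and 0.2 without any learning. The untrained controls were not heated and cannot separate these explanations.

Repeat the training at 20 °C, including groups starved without diacetyl and exposed to diacetyl with food. Check survival, movement and attraction to another odour, such as benzaldehyde. Retention can then be calculated from the deficit specific to pairing diacetyl with starvation.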